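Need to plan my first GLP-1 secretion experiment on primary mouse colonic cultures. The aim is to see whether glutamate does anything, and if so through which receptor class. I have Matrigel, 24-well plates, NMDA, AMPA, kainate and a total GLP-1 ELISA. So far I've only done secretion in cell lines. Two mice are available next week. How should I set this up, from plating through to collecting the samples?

I'd prepare each mouse on a separate day, using the first to look for a response and the second to repeat it with antagonists. You'll also need glutamate itself, since your agonists would miss metabotropic and transporter effects.

Thaw Matrigel on ice and coat wells at 2% in cold DMEM for at least 30 minutes at 37°C. Flush the colon, strip the muscle, mince and wash. Digest in collagenase XI (about 0.35 mg/ml) at 37°C in four or five 10-minute rounds, keeping the crypt-rich fractions. Spin at 100 g and plate in DMEM with 10% serum, antibiotics and 10 µM Y-27632. Plan on 12 to 18 wells per colon, resuspending between wells because crypts settle quickly.

After 18 to 24 hours, wash gently three times with warm HEPES saline containing calcium, 1.2 mM magnesium and 0.1% BSA. Incubate duplicates for two hours in 250 µl of the same saline with vehicle, 1 mM glutamate, each agonist at 100 µM, or forskolin plus IBMX (10 µM each) as the positive control. Give NMDA 10 µM glycine.

Collect onto ice, spin at 2,000 g for five minutes and freeze supernatants at −80°C. Check that the crypts are still attached, then lyse the wells in detergent buffer with protease inhibitors, so you can report percentage secreted.

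Confirm hits with AP5 (NMDA) or NBQX (AMPA/kainate). Before accepting a negative, try NMDA in low magnesium to ease channel block and AMPA with cyclothiazide, each with matched controls. Crypts can detach in magnesium-free saline that a cell line tolerates, so keep 1.2 mM in the washes and first test 0.6, 0.3 and 0.1 mM on spare wells for the full two hours. Use the lowest that leaves attachment and control secretion unchanged.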